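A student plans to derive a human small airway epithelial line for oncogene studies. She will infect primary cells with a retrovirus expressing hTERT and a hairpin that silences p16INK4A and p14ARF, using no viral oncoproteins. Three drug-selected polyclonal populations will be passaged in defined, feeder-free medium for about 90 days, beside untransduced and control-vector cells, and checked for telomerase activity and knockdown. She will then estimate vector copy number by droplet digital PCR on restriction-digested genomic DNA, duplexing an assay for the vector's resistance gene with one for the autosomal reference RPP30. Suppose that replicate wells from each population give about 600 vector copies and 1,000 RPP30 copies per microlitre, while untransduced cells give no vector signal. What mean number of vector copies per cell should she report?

Droplet PCR counts amplifiable copies of each target in the same DNA, so what she measures directly is 0.6 vector copies per RPP30 copy. Converting that to copies per cell requires that the vector signal comes from integrated provirus and that each cell carries about two copies of RPP30.

Could something else supply the vector signal? Carried-over plasmid and unintegrated viral DNA can do so shortly after infection, but 90 days of division and medium changes will have diluted them to insignificance. Without integration she would see essentially nothing, as in the untransduced cells, whose blank result also excludes a cross-reacting human sequence. The value is biologically sensible too, since drug-selected cells should each carry at least one resistance gene, with a minority carrying more.

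The reference deserves more thought, because prolonged culture with p16 and ARF silenced could allow chromosome changes. A wholly tetraploid population would give the same ratio with 2.4 vectors per cell. However, hTERT maintains telomeres and so suppresses the end-to-end fusions of crisis, and there are no viral oncoproteins directly disabling p53 and Rb. Such lines usually remain near diploid over this period. Gains of unrelated chromosomes would not alter the conversion, and even an extra RPP30 copy in a tenth of the cells would only move the answer from 1.20 to 1.26. A substantial error would need widespread genome doubling or a takeover by cells with altered RPP30 dosage. Nothing here suggests either, and similar ratios in three populations argue against a chance clonal takeover.

She should report about 1.2 vector copies per cell, calculated as 2 × 600/1,000, stating the usual assumption of two RPP30 copies per diploid genome. This is a population mean, consistent with most cells carrying one integration and some carrying two or more.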